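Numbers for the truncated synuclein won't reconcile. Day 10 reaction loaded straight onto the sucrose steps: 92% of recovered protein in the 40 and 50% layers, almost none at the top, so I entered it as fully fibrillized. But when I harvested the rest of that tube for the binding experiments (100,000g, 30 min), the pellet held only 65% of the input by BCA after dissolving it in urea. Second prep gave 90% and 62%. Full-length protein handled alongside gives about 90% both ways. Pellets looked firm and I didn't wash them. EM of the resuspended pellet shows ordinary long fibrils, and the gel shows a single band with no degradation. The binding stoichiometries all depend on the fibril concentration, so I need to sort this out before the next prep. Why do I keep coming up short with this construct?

My best bet is that the missing quarter is dense oligomers, which can reach the same sucrose layers as fibrils yet escape your 30 minute spin. EM of the pellet would miss them, and they'd give the same SDS gel band. This varies between synuclein variants, so check yours. Your percentages also have different denominators: recovered protein and input.

Pellet first, then measure input, supernatant, pellet and a urea rinse of the tubes from one aliquot, with matched urea in the standards, diluted below 3 M for BCA. Immediately run the remaining supernatant on your gradient, with fresh monomer in parallel.

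- If the supernatant holds about 35% and runs mostly at 40 to 50% sucrose, examine those layers by EM. Nonfibrillar particles indicate oligomers, which should be counted separately and stay out of your binding stock. Only short fibrils justify a harder harvest (200,000g for 1 to 2 hours), since that may pellet oligomers too.
- If that protein stays at the top and runs as monomer by size exclusion, conversion is incomplete and the original gradient undercounted it. Recalculate that gradient against the amount loaded.
- If the supernatant holds only about 10%, suspect incomplete pellet dissolution or wall losses, since truncated fibrils can clump tightly. Protein in the rinse calls for low-binding tubes. Otherwise, dissolve longer in 6 M guanidine and read A280 with the construct's own extinction coefficient, as truncation can remove tyrosines.

For now, drop the “fully fibrillized” entry and base stoichiometries on a fully dissolved aliquot of the actual resuspended stock. If 65% is right, assuming 92% overstated your fibril concentration about 1.4-fold.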